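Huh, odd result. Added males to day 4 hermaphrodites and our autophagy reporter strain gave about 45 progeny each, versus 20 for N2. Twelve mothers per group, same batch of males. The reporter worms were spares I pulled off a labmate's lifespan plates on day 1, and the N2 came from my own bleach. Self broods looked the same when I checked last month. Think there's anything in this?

Possibly, but my first suspect is the lifespan plates. Ask your labmate whether they contained FUdR, at what dose, and when the worms went on. Sustained FUdR sterilizes, but about a day on 25 µM from late L4, followed by plain plates, can increase the progeny of hermaphrodites mated on day 4. By pulling them off on day 1, you may have given just that pulse to your reporter mothers alone.

Next come other differences in history, including temperature, food, L1 starvation after your bleach, and whether you both count day 1 the same way. Being a day younger could easily double the count. A real effect of the transgene or background comes last, though matching self broods don't exclude it, because those mainly reflect sperm number.

I'd bleach both strains together, pick L4s on the same day, and split each between plain and lifespan plates, matching the original exposure before moving everyone to plain NGM on day 1. If those plates contain FUdR, add an arm with the same dose in your own NGM, since the drug may not explain the whole gap. Cross about 20 mothers per group individually on day 4, recording early self progeny, late progeny and dead eggs.

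If the advantage follows the plates, it's the treatment, and both strains need the same plate history from now on. If it follows the strain, outcross it and test an independent line before invoking autophagy. First, though, plot your existing counts, since a few failed N2 matings among twelve could explain much of the gap.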